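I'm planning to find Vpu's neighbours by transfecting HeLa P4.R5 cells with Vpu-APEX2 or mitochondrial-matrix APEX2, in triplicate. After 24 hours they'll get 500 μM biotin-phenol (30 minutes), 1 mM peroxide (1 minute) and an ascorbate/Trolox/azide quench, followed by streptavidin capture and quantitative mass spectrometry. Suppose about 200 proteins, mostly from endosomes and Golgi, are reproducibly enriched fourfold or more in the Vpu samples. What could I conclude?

Let's work out how a protein could reach our beads more often in the Vpu samples. One possibility is signal unrelated to APEX2. Cells contain naturally biotinylated carboxylases, and their own peroxidases might activate a little biotin-phenol. However, both sets contain the same cells and receive the same reagents, so that background should be similar. To explain our list, it would have to rise fourfold with Vpu across about 200 proteins. The carboxylases are only a handful, mostly mitochondrial, and HeLa cells have little relevant peroxidase activity, so neither is a credible explanation.

Next we should consider what our reference subtracts. Matrix APEX2 is enclosed by the inner mitochondrial membrane, which its radicals scarcely cross. It controls for transfection, peroxide treatment and bead binding, but barely labels anything facing the cytosol. Vpu's APEX2 does face the cytosol, so even a passing bystander could clear fourfold enrichment. This matters for individual hits, but does it explain the overall pattern? If we were simply labelling cytosol at random, we would expect abundant soluble proteins, such as glycolytic enzymes and translation factors, to dominate. Instead we have mostly Golgi and endosomal proteins, which fits a localised enzyme and Vpu's known trafficking.

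We can conclude that Vpu-APEX2 resides largely on Golgi and endosomal membranes, and that these proteins are a reasonable list of its candidate neighbours, labelled mostly within tens of nanometres during that minute. We cannot say that they bind Vpu, are its targets, or lie closer to it than to any other protein on those membranes, and the fold enrichment does not rank their closeness. To narrow the list to Vpu-specific partners, we would compare against an unrelated, cytosol-facing APEX2 fusion on the same membranes, then test selected hits for binding or function.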